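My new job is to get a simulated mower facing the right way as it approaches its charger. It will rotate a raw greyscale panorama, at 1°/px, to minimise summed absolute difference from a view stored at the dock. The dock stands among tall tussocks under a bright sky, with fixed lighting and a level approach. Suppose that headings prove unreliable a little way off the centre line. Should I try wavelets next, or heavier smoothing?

Changing illumination would be most people's first suspect, but the lighting is fixed.

What interests me more is that the score pools every difference by size, while one boundary in the input has far more contrast than anything else. A pooled score follows its loudest contributors even when they are its least reliable. Any elaborate replacement that happens to mute them will then seem to have been necessary.

For the mower, the loud boundary is grass against sky. The match would probably align the closest silhouettes, which are just the ones that slide furthest when it leaves the centre line. Wavelet details turn even sky into zeros, so they might well help. I'd then conclude that intensities were inadequate, and perhaps settle for something both more complex and worse than repaired pixel matching.

Raw greyscale starts at a disadvantage under a bright sky, so my next move is to zero the sky. At 1°/px that can put pixels alongside edges and ahead of wavelets, though I'll have to confirm it for this scene. Smoothing is no reason to choose wavelets, whose advantage lies in fine, distant detail at about 0.5°/px.

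I'll apply the renderer's mask to both docked and current views, keep the other intensities, and check that skyline contrast decreases. Then I'll measure the offset at which 10% of positions give errors above 22.5°. Wavelets go in only if they extend that distance beyond what the sky-adjusted pixels achieve.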